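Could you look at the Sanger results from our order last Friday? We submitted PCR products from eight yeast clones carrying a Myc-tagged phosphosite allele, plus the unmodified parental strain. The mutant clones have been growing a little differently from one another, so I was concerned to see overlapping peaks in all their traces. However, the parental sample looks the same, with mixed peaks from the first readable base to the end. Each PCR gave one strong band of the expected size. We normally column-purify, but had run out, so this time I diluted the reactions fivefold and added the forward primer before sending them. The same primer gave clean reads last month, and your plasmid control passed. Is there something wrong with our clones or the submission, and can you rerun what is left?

This is almost certainly the skipped cleanup. Diluting leaves reverse PCR primer in the sample, so both strands are sequenced at once, giving mixed peaks from the first base. The identical parental result fits that, whereas a mixed clone would usually read cleanly apart from the mutated sites or beyond an indel.

Rerunning the tubes as they are would give the same result, and cleaning them also removes your sequencing primer. I'd resubmit this way:

1. Treat 5 µl of each original PCR with 2 µl ExoSAP-IT for 15 minutes at 37°C, then 15 minutes at 80°C. Beads or columns work equally well. If only the diluted samples remain, they can be cleaned, but repeating the PCR is safer for yield.
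2. After cleanup, add the forward primer alone, at the usual submission concentration. Aim for roughly 2 ng of template per 100 bp.
3. Include the parent again. If it still reads mixed, gel purify the band and use an internal primer.

These traces can't confirm your clones or explain their growth differences, so keep all eight for now. Make sure the new reads cover the phosphosites and the Myc junction, adding a separate reverse reaction if needed. If correct clones still grow differently, check for petites on glycerol and compare tagged protein levels by western.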